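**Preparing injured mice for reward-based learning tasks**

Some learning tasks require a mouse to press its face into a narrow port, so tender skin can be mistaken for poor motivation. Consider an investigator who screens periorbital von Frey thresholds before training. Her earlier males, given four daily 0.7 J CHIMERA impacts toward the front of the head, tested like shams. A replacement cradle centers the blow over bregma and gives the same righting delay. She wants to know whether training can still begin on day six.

She should now expect facial tenderness. Impacts over bregma can produce clear allodynia where identical impacts about 5 mm forward leave thresholds near normal. Both delay righting, because loss of consciousness does not require trigeminal sensitization. Her earlier screening therefore cannot clear the new cradle.

Before training, she should ink the piston to locate contact, then compare sham, forward and bregma groups at equal energy, estimating the threshold difference between sites with a confidence interval. The evidence for this pattern is narrow, and normal thresholds do not exclude spontaneous pain.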